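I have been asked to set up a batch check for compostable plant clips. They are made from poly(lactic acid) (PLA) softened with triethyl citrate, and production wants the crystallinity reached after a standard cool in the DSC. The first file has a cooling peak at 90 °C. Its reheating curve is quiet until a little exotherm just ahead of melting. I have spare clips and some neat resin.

The usual approach would take both features as proof of α′ crystals, but neither establishes what cooling produced. The rule that α′ forms below 100 °C belongs to neat PLA. With polyethylene glycol (PEG), α can grow there instead, and a little α′ can appear unnoticed on reheating and supply the exotherm. If citrate acts similarly, I would report values about 30% too high.

I cannot assume that it does, so my plan starts with diffraction.

1. I will collect X-ray patterns after the standard cool and during reheating. The first identifies the starting form. Low-angle shoulders emerging on α reflections would reveal later α′. These separate assignments matter more than anything below.
2. I will convert both DSC runs to specific heat and subtract the blend's liquid heat capacity.
3. Integrating from the melt and dividing by the actual PLA mass fraction will give me H(T). The two runs must agree just above the glass transition.
4. I will calculate Δhα = 45.7 + 0.74T − 0.0011T² and Δhα′ = 20.9 + 0.74T − 0.0011T², in J/g with T in °C.
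5. For cooling, I will divide H by the enthalpy of the identified form. The maximum is production's number, since the subsequent decline is attributed to rigid amorphous material.
6. If cooling gave α, I will fix that fraction, Xα, and add the reheating gain, Xα′ = (H − XαΔhα)/Δhα′. Past the exotherm, the total becomes H/Δhα.
7. I will compare the exotherm with that of neat resin crystallized as α′, expecting roughly 1 J/g per ten percentage points.

The batch sheet will specify this calibration, because others read higher. Any change of plasticizer will send me back to the diffractometer.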